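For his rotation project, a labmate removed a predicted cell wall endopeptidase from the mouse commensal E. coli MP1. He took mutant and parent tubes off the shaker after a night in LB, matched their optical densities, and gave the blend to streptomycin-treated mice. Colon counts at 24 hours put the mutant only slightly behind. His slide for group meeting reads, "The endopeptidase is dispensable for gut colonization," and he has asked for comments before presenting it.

"Dispensable" could turn a major colonization factor into a negative result. His tubes held stationary cells, and some wall mutants show their abnormal shape only while growing. With such a strain, a barely visible deficit can become one of dozens of fold when dividing cells are given. Nor must a day in the gut reveal it, because bacteria may encounter bile before they wake and then multiply somewhere gentler. That explanation remains a hypothesis, and there is too little evidence to say how widespread masking is. He can settle it for his strain as follows.

1. He should measure length, width, and branching of both strains in exponential and stationary LB cultures. Another medium could alter the phenotype, and expression data could miss it entirely.

2. Most importantly, he should run an all-exponential competition alongside an all-stationary one. Individual growth curves should set the collection times in case the mutant lags, and a sample of each blend should go under the microscope.

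3. He should give both groups the same number of viable bacteria, prepared the same way. Matching turbidity is insufficient for oddly shaped cells, so plate counts must calibrate the doses.

4. He should calculate each mouse's competitive index as (mutant/parent in the colon)/(mutant/parent plated from its blend). The statistical test belongs on log indices, directly between groups. The ratio of the groups' geometric means gives the effect of starting phase.

5. He should also grow those blends in broth, where a similar loss would point to a general growth or preparation cost. A short bile challenge of cells from each phase would show whether a fragile envelope is a plausible cause.

If the groups separate, his finding is that the defect depends on inoculum growth phase. If both indices stay around one, the enzyme adds little in these mice at 24 hours. For now, the slide should give his index and add, "This was measured at 24 hours using stationary-phase inocula. Exponential-phase inocula have not been tested."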